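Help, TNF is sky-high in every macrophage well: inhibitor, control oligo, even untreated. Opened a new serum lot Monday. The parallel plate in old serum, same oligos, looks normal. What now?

The new serum is almost certainly responsible, most likely through endotoxin, since the same oligos behave in the old lot.

1. Quarantine the new lot and all medium made with it.
2. Repeat in old serum with fresh cells. Exposed macrophages can stay primed or tolerant after washing, so set aside their data too.
3. To confirm, give unexposed cells each serum in the same fresh base medium and measure TNF after four to six hours. Include an unopened new bottle to distinguish a bad bottle from a bad lot.
4. Send the supplier the results and request a replacement. Filtering or heat inactivation won't remove endotoxin.

If the old serum is running low, borrow a proven lot while you test low-endotoxin samples, then reserve the best.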